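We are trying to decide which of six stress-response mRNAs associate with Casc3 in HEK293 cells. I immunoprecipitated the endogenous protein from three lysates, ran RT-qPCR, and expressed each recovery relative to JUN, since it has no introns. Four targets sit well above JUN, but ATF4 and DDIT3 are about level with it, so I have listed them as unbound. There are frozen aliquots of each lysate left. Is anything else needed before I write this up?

Hold off on those two calls, because JUN may itself be bound. Casc3 and eIF4A3 crosslink above control to intronless RNAs as a group. If JUN were threefold over true background, a target with the same real enrichment would score one on your scale.

Divide each remaining lysate into an input, a Casc3 IP, and an IP with an equal amount of matched IgG. Run every primer pair on all three, adding another intronless mRNA and no-RT controls. Percent input is 100 × f × 2^(Cq_input − Cq_IP), with f equal to input volume over lysate volume per IP.

The decisive change is the denominator. Divide ATF4 recovery with anti-Casc3 by ATF4 recovery with IgG, and do likewise for every transcript, reporting both recoveries. Where IgG is unquantifiable, use the quantification limit and state a lower bound.

Some intronless RNAs look negative in other labs' assays, so JUN might prove harmless. Accept it only if it stays near IgG and is unaffected by confirmed Casc3 knockdown. Until then, treat it as a possibly weakly bound comparator.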